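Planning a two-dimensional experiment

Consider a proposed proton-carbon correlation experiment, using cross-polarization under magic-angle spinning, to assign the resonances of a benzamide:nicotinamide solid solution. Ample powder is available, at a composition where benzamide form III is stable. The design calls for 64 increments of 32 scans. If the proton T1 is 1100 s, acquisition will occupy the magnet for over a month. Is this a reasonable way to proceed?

Nearly all that month is waiting, which may be avoidable. Solvent-free milling with 1.6 mol% anhydrous copper(II) chloride, for half an hour at 30 Hz, can make this material relax about a thousand times faster while retaining its polymorph. Experience is limited, and grinding alone may contribute heavily. Treat two spare portions, omitting the salt from one, then compare their T1 values and linewidths and check diffraction against the original. Record the correlation spectrum on a fast, unchanged, well-resolved portion at 1.3 times its T1, using copper only if necessary.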